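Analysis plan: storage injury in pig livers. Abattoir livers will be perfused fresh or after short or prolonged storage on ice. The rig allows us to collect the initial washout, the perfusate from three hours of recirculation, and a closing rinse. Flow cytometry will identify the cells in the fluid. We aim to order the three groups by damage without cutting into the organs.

Take the primary sample from the mixed reservoir when recirculation ends, before rinsing. Score it as 100 × hepatocytes / all intact nucleated cells. Badly damaged livers can yield their intact hepatocytes late, so the initial washout may score them far below moderately damaged ones. The reservoir accumulates that later release.

This choice rests on limited rat evidence. We will therefore pilot all three fractions in pigs, and retain the reservoir score only if it orders fresh, moderately injured and severely injured organs correctly and rises with aspartate aminotransferase.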